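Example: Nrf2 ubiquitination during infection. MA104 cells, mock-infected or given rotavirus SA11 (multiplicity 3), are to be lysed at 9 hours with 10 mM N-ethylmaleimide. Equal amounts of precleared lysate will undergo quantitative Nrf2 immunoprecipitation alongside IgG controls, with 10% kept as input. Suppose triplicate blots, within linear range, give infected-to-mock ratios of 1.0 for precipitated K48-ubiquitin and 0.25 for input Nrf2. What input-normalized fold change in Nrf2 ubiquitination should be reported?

The infected lysate contains only a quarter as much Nrf2, so equal amounts of lysate deliver unequal amounts of Nrf2 to the beads. Could dividing by input manufacture an increase? It could if the antibody were saturated, because both precipitates would then hold similar amounts of Nrf2 despite different inputs. It could also mislead if the ubiquitin signal were mostly background or the bands were outside the linear range.

Here the immunoprecipitation is quantitative, so the Nrf2 recovered tracks the input. The IgG controls reveal nonspecific background, and the blots are within linear range. N-ethylmaleimide limits deubiquitination after lysis in both samples. The difference in Nrf2 abundance is therefore exactly what the normalization should correct: the same ubiquitin signal is being recovered with one quarter as much protein.

The calculation is:

Fold change = (K48-ubiquitin, infected/mock) ÷ (input Nrf2, infected/mock) = 1.0 ÷ 0.25 = 4.0.

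Keeping 10% as input does not alter this result, because the same fraction applies to both conditions and cancels.

Report a fourfold increase in input-normalized K48-linked ubiquitination of Nrf2 at 9 hours after infection. Calculate the ratio separately for each replicate to give its mean and spread, and show the two component ratios alongside it. Together, the 75% fall in Nrf2 and the greater K48 signal per remaining Nrf2 are consistent with increased targeting to the proteasome.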